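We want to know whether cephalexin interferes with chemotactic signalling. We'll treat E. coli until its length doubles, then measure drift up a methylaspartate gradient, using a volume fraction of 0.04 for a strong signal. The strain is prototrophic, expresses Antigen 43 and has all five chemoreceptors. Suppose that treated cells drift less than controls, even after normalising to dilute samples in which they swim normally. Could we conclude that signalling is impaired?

Your readout belongs to a whole population, but your explanation lies inside the single cell. Between the two comes everything that cells do to each other, and a drug can alter that as well. Dividing by a dilute value won't remove such an effect, because it is largely missing from the denominator.

In your strain, cephalexin elongation can greatly strengthen cell-to-cell sticking through Antigen 43. The reason is unknown, and normal swimming doesn't rule it out. Aggregates could plausibly drift poorly with their signalling intact, although the direction and size of that error haven't been established. You might end up hunting for a pathway defect that doesn't exist. Crowding also hampers chemotaxis through collective flow, but on limited evidence, dispersed long cells make weaker or equal flows and retain at least as much chemotaxis. Your supposed result would therefore make me look at adhesion first.

Inspect treated and control suspensions at 0.04 after your longest assay time. If there is Antigen 43 aggregation, repeat both arms in Δflu, which cannot make the protein. Establish that the untreated mutant has chemotaxis and collective motion similar to the parent's. Then confirm that the treated mutant swims normally and stays unclumped throughout the assay before interpreting its drift.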